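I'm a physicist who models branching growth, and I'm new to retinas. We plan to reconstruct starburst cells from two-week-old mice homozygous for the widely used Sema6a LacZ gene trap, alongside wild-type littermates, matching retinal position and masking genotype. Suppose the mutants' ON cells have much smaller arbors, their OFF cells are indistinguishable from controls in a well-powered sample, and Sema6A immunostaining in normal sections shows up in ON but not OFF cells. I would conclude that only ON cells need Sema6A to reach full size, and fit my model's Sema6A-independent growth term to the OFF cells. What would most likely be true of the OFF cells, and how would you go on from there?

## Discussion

Could sampling hide an OFF defect? Position matching, masking and good power make that unlikely. Could age? Arbors are still growing at two weeks, but the ON defect shows there has been time for a difference to emerge.

Does blank staining mean OFF cells lack Sema6A? It only puts them below a threshold. If ON cells stain at a few times background, a cell with a tenth as much protein could look empty. That might still be hundreds or thousands of molecules, plenty for signalling. OFF cells also carry the receptor PlexinA2, so they could respond to Sema6A from neighbours.

Does the mutant set Sema6A to zero? I can't assume so. A gene trap diverts splicing into an inserted cassette and leaves the downstream exons in place. Some transcripts can skip the cassette, and the trap also makes a fusion protein containing part of Sema6A.

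Could a small remainder matter? Suppose, for illustration, that 5% of activity survives and growth saturates with dose. A cell that normally sits at a hundred times its half-saturation level keeps about 84% of its response. One at twice that level keeps about 14%. If Sema6A accounts for half of arbor size, they shrink by about 8% and 43%. Both need it, yet one looks nearly normal. So neither observation establishes independence.

My best guess is that OFF cells make a little Sema6A and would be smaller if it were fully removed. I'm only moderately confident of that, but quite sure your data wouldn't exclude it.

I'd report that OFF size is preserved in this gene trap. Then I'd repeat the reconstructions with a verified deletion allele that removes Sema6A throughout the retina. Until those results are in, let the OFF cells keep a free Sema6A contribution in your model, and don't use them to fix the independent growth term.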